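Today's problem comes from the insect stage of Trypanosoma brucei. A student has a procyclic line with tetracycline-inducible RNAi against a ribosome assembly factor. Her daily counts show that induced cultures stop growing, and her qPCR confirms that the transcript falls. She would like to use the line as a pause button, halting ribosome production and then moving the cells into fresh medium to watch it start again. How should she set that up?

Most people would add the customary 1 µg/ml tetracycline and wash it away later. But that can be hundreds of times what arrest requires, and whatever survives the wash could keep the RNAi running. She might end up timing the loss of inducer and calling it recovery.

Borrow the approach for bloodstream forms, which is to use doxycycline at the lowest fully arresting dose. There, the starting point is 300 pg/ml, an amount small enough to permit recovery despite doxycycline's tight grip on the repressor. Tetracycline takes about 2 ng/ml and is reportedly more erratic.

So, first, prepare medium with tetracycline-free serum. Test doxycycline at 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml beside the customary induction, extending the range if necessary. Repeat this, and take the lowest dose that matches full induction every time. You need to see a lower dose fall short before you know you have reached the bottom.

Second, give a pulse just long enough to establish arrest. Pellet the cells, wash in 20 ml of medium, and resuspend with selection drugs but no inducer. Follow counts and target mRNA for at least three days, since recovery can begin with a lag.

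Third, challenge the regrown culture with 1 µg/ml tetracycline. If it keeps growing, suspect escape from RNAi.

Finally, score tenfold dilutions that you plated at washout beside washed, uninduced cells. Cloning efficiency is −ln(fraction of empty wells) divided by cells plated per well. This tells you whether most cells restarted or a few refilled the flask.

The bloodstream figures rest on one VSG RNAi line, pulsed for 12 hours at about 3×10^5 cells per ml, so she must establish her own dose, density and timing. Nor is it proven that higher doses fail to wash out. She can check by washing a high-dose flask in parallel.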